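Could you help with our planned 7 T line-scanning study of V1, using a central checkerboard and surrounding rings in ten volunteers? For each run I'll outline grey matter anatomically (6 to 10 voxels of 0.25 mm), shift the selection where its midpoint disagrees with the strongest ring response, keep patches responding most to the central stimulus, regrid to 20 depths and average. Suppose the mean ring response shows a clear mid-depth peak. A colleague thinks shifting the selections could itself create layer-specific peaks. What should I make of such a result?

Let's follow one patch of cortex through the experiment. It sits in a ribbon about 2 mm thick, sees a ring, and gives a weak, noisy response. Between runs the head may move slightly, but the layers keep their places relative to the pial surface and white matter. In one run its largest signal happens to be shallow, and in the next it is deep. Each time, we slide our window to bring that maximum towards the middle, so the same tissue receives a different depth label.

How much does that matter? With 6 to 10 voxels, a shift of one or two moves us by 10 to 33% of the cortical thickness, enough to change layers. Even a flat profile has a noise maximum, and averaging aligned maxima builds a central peak. A real superficial venous peak would be dragged inward too. Regridding to 20 depths just makes the result look smoother.

We might also worry about keeping patches that prefer the central stimulus, but that mainly checks targeting and has no comparable tendency to favour mid-depth.

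So your colleague is right, and we can't treat this peak as evidence of a middle-layer response. We should set boundaries and correct motion from anatomy alone, without viewing ring responses, and recompute the unshifted profiles. We can also run the shifting procedure on null data to see how large a peak it creates. Only a peak that survives anatomical alignment deserves a laminar interpretation.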